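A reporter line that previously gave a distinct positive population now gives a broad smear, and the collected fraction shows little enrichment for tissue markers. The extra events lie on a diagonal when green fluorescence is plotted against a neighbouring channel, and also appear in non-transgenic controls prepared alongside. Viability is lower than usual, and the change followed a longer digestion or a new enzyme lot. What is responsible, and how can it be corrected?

Autofluorescence from dead and damaged cells is almost certainly responsible, caused by the harsher digestion. Its broad emission produces the diagonal, and the non-transgenic controls show that it isn't GFP.

Return to the shorter digestion, or titrate the new lot at a quarter, half and the full concentration, alongside the old lot if available. Triturate gently, include DNase I, then wash promptly and keep cells cold, aiming for over 85% viability.

At the sorter, exclude doublets and dead cells, using DAPI or a far-red viability dye. Plot GFP against the neighbouring channel and collect only events on the green side of the diagonal, using the matched negative control to set the boundary. Check a small test sort by microscopy and marker qPCR. If viability stays poor, try a cold-active protease.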